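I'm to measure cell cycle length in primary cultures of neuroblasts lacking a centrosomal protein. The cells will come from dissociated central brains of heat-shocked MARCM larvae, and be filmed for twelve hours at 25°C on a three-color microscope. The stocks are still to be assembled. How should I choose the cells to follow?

Picking green cells is tempting, but then one reporter would settle identity in a setting where I haven't tested it. A reporter can pick out different cells when its context changes. The G42 mouse line marks fast-spiking neurons in neocortex, yet labels slower ones in piriform cortex. If my green cells include nonmutants, their ordinary cycles will dilute any delay, and I might invent a resistant subtype.

In intact larvae, central brain neuroblasts can heritably shut off tub-GAL80 without recombination, becoming green while still heterozygous. I should expect some to reach the dish, though I don't know whether culture changes their share.

I'll build in a ubiquitous red nuclear marker, independent of GAL4, distal to the FRT on the GAL80 arm. Before viewing any divisions, I'll choose green cells that lack red, and record how many retain it. Parallel cultures from unshocked siblings, counted at the start and end of filming, should show how much background there is and whether it grows.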